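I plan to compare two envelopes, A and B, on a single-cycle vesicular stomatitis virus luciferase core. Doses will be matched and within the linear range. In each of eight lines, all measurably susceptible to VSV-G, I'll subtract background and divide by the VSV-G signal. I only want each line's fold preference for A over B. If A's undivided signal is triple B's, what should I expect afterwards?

Saturation would be most people's concern, but your linear doses exclude it. More interesting is the use of one reference across different cells. A divisor that varies independently can manufacture differences, as total-read scaling does for genes that don't track sequencing depth. VSV-G can do this too: some lines admit it poorly, probably through an entry-specific block, while admitting other envelopes well. Their scores then look too high beside other lines' scores.

That may happen among your eight, but you're comparing within a line, where A and B share the same nonzero divisor. If VSV-G entry is tenfold low, both scores rise tenfold and their quotient is untouched. Expect a threefold preference. Normalise as planned, divide A's score by B's for each line, and report that value across your replicates.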